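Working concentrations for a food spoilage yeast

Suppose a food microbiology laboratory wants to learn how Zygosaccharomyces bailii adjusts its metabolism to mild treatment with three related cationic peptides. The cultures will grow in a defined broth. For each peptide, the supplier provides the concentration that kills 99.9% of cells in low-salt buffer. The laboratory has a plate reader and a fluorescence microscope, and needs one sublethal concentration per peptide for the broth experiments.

Most people would begin by increasing all three concentrations, since salt weakens cationic peptides. A more careful worker might measure the increase needed for one and apply it to the others. Both approaches assume that related peptides respond alike to a change of medium, and they need not.

Against Candida albicans in dilute RPMI cultures, one cecropin D-derived peptide inhibits by 90% at its buffer killing concentration. A close analogue needs about 30 times its own. A correction suited to the analogue would greatly overdose the first peptide. This behaviour is known for one pair and one strain, and its extension to spoilage yeasts or other broths is not established. Hydrophobicity and aromatic content are not proven guides either, so each candidate must be measured.

1. Fix the broth, cell density and exposure time of the intended experiment, and use them throughout.
2. Prepare a separate twofold dilution series of each peptide in that broth. Extend it below the supplier's killing concentration as well as above, because a series that only rises may miss the sublethal range entirely. Include untreated cultures.
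3. Measure metabolic activity by XTT reduction. After subtracting the cell-free blank, express each reading as a percentage of the untreated value. The concentration leaving 10% is the IC90.
4. Test doses below the IC90 first with Sytox Orange, which enters cells with damaged membranes. Look for a partial fall in activity with most cells unstained.
5. If no dose meets both conditions, repeat with finer steps. The transition to permeabilisation can take less than one doubling.
6. Count colonies if the conclusions require surviving cells, since dye exclusion alone does not demonstrate survival.

Repeat the titration whenever conditions change, including a move from broth to a food product. Adopt for each peptide the concentration selected by its own broth curve, even if it is lower than the supplier's figure.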